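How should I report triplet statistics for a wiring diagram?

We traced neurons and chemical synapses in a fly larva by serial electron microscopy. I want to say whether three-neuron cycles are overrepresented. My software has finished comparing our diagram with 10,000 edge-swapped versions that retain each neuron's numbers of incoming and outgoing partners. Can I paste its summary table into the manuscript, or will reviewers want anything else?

Repeat the whole analysis until you have at least four runs from different seeds, exporting the cycle count for every randomized diagram. Check that the runs give similar histograms, averages, standard deviations and conclusions.

Swapping normally builds each diagram out of its predecessor, whether the nodes are neurons or genes. Your 10,000 may therefore contain little independent information, and an artificially narrow distribution makes an ordinary count look extraordinary. How often this affects connectomes is unknown, which is why you should check yours. Where runs differ, raise the number of swaps before sampling starts and between samples. If they still differ, say that significance could not be established.

Also look up what the table tests. It is often concentration, meaning cycles divided by all connected triplets. Swapping alters the triplet total, so concentration and count can even point in opposite directions. Settle on one before rerunning, show both, and describe raised concentration as a larger share of triplets.

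For each run, report p = (b + 1)/(N + 1), where b of the N randomized diagrams reach or exceed your value. Include swap settings and fold enrichment.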